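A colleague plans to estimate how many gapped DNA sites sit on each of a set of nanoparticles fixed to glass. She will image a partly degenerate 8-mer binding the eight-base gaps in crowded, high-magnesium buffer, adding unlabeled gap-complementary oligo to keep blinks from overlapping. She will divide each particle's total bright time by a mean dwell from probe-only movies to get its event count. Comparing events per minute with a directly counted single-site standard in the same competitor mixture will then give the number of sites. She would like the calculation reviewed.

The divisor needs checking. Borrowing the probe-only dwell assumes that the oligo affects only how often binding occurs. In this type of gap and buffer, a matched competitor can shorten measured dwells without a designed toehold. Dividing by too long a dwell would undercount events, and therefore sites, in the same proportion. Evidence for the shortening is limited and inconsistent across labs, so she should test it before changing anything.

On the single-site standard, she should titrate matched and single-mismatch oligos separately in her imaging buffer, including zero and the working concentration. At each point she needs localizations, event frequency and a dwell fit. For two exponentials, the mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are event fractions. Shorter exposures will check for missed blinks, and a closing run without oligo will check for site loss.

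If the mean is unchanged, her calculation can stand. If it declines, she should divide by the mean measured at her working oligo concentration.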